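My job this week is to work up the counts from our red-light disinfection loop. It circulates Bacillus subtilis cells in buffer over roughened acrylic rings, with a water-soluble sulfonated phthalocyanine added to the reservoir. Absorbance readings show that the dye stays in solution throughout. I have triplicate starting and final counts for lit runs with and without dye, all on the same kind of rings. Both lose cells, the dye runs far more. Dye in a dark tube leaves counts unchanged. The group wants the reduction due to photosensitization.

The dye-free loop loses cells, so I need to decide whether that loss also occurs in the treated loop. I would doubt it if the sensitizer were a coating on the rings. A hydrophobic fluorinated layer can nearly eliminate the loss seen on rough plastic, and subtracting a bare control then understates killing.

Here, though, the dye is dissolved and stays dissolved. The bacteria encounter bare acrylic in both loops. The dye-free run is therefore a suitable background, and ordinary subtraction is the right calculation.

1. I will confirm from the run sheets that ring loading, flow, aeration, temperature, illumination and sampling times were matched.
2. I will convert colony counts to viable cells per millilitre, using each dilution and plated volume. Any final sample without colonies will be recorded as below the detection limit, making its reduction a lower bound.
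3. For every run, I will calculate L = log10(initial count / final count).
4. I will average L within each group and take mean L(dye, lit) − mean L(no dye, lit). The control covers attachment to the rings and tubing, along with any harm from the lamp or pumping. Subtracting logs assumes that these losses act independently of photosensitization.
5. The dark tube shows no toxicity from the dye itself, so I need no further deduction for that.
6. For independent runs, I will calculate the standard error of the difference as √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of L in the two groups.
7. If the group wants a percentage, I will use 100 × (1 − 10^(−ΔL)), where ΔL is the difference from step 4. This is the reduction relative to the control's survivors.

My report will give both raw log reductions and the corrected value, stating that all counts came from the circulating liquid.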